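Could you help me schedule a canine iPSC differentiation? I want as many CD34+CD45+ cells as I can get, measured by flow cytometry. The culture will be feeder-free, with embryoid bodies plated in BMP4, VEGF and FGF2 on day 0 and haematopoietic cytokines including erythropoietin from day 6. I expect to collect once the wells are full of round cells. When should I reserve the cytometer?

Your flow counts will come from a culture whose makeup changes quickly. CD34+CD45+ cells show up mostly on days 6–7 and are no longer detectable by day 9. Round cells build until day 18 but turn almost entirely erythroid, so full wells come too late. If you need more cells, start more wells.

Whether other lines or media share this timing is unsettled. Check yours by counting live double-positive cells in replicate wells on days 5–9 and your intended day. Unless that points elsewhere, reserve the cytometer and harvest on day 7.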